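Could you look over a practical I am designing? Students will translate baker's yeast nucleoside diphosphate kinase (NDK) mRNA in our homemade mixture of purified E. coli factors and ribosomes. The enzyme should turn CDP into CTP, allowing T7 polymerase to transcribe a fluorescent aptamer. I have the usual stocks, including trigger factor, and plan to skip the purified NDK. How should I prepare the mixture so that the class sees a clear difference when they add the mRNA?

Leave out the trigger factor too. It can bring along plenty of E. coli NDK even after rigorous repurification, so tubes lacking the yeast message could glow. Translation works without it. Should your enzyme need it to fold, use only a batch tested clean.

Next, run every other tagged protein over two affinity columns in succession, trying high salt plus nonionic detergent as the wash. Pellet the ribosomes twice from buffer with 0.33 M KCl and 1% Triton X-100, then exchange them into low-salt buffer.

Test each stock before and after treatment. Incubate it at double its working concentration with 2.5 mM ADP and 1.25 mM CTP for two hours at 37°C, and measure ATP fluorometrically. Include a tube without CTP, because myokinase produces ATP from ADP alone. Compare the finished mixture with a blank and with 1.6 and 16 nM NDK.

This advice rests on one laboratory's preparations, so confirm the response to mRNA before class. Protein output may fall, so save some untreated mixture for gels.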